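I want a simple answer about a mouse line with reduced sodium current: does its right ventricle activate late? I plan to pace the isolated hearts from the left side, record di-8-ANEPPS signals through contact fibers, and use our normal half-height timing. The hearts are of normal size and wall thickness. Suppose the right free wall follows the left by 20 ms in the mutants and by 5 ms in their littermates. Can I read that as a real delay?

Yes, I can. The case that would make me hesitate is a delay of about 1–3 ms at right ventricular sites whose upstrokes rise quickly and then drift up to a peak. That slow portion raises the half-height level, and in a setup like mine those sites read about 2 ms late on average. A difference that small would need derivative timing and electrodes before I called it conduction.

My supposed difference between genotypes is 15 ms. Even if the timing error affected every mutant and no control, it would account for only a small fraction of that. Whatever produces the slow portion, the answer to my question stays the same, and optical maps do get the broad activation pattern right.

So I'll keep the pacing site, rate, temperature and fiber positions matched between groups. At each site I'll find where the signal crosses halfway between baseline and peak, then calculate the right-minus-left difference for each heart. If the gap is as large as supposed, I'll report late right ventricular activation in the mutants from the usual maps.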